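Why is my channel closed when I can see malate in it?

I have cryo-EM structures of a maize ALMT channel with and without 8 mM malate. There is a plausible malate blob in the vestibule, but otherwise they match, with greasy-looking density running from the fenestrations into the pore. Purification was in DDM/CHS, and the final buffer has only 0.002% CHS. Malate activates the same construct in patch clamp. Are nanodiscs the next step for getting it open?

Try leaving out the cholesteryl hemisuccinate (CHS) first. Its rings can lodge in a fenestration with the succinate end taking a malate site, which seems to keep lipids stuck in the pore. Your vestibule blob does not show that the other sites are free. Nor is 0.002% reassuring, since CHS collects in the micelles around your protein.

See whether any sterol-shaped density reaches the conserved arginines. Then start again from membranes, because CHS added during extraction may survive a final wash. Use plain DDM, exchanging into LMNG if stability demands it and matching that change in your CHS control. Prepare grids both with and without malate.

Run focused classification on the pore and fenestrations with symmetry off, treating all datasets alike. Watch for a subset with the plug missing. Measuring radii with and without modeled lipids will tell you whether lipid or protein closes the path.

The idea rests on a single channel and may not hold for yours. If CHS-free particles look the same, bilayers and then voltage are worth the effort.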